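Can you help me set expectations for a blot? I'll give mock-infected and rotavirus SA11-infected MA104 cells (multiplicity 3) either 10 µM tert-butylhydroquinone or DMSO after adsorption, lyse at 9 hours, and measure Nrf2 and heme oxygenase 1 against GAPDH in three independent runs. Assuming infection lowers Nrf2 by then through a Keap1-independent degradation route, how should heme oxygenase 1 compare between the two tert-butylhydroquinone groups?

The comparison depends on two competing routes of Nrf2 loss. Tert-butylhydroquinone suppresses the Keap1 route, extending a half-life of roughly 15–20 minutes severalfold, but it offers no direct protection against the route you assume the virus uses. At multiplicity 3, about 95% of cells should be infected, so uninfected neighbours will contribute little.

Timing deserves some thought, because heme oxygenase 1 protein lasts for hours and could accumulate before Nrf2 falls. To erase the difference, however, that early production would have to match what mock cells make over the whole treatment. Induced protein takes roughly three to six hours to build substantially, and mock cells should keep making it while infected cells lose Nrf2 and increasingly shut down host translation. Carryover should therefore soften the difference without removing it.

Toxicity could also lower the signal, but 10 µM for nine hours is a mild exposure, with appreciable killing generally requiring several times more. It would take substantial, selective damage to distort a GAPDH-normalized comparison, which is unlikely at this dose and within about one viral cycle.

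Expect heme oxygenase 1 to be clearly lower in infected, tert-butylhydroquinone-treated cells than in treated mock cells, with Nrf2 following the same pattern. The treated mock lane should be the strongest, while the treated infected lane may remain somewhat above its DMSO counterpart. That would fit your assumed mechanism, although it would not prove it, since reduced host translation pushes in the same direction.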